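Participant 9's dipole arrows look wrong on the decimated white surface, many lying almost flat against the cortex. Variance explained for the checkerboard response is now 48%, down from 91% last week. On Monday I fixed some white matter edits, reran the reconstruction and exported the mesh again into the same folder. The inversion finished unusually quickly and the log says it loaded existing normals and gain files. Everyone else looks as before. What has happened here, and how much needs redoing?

Almost certainly, the inversion combined Monday's new mesh with the old cached normals and gain matrix. Reconstruction and decimation change vertex numbering, so those now belong to the wrong locations. Only participant 9 needs redoing, and your edits and sensor preprocessing can stay.

1. Confirm that the normals and gain files predate Monday's export, then archive them.
2. Export the mesh into an empty folder and recompute the normals, checking that they stand perpendicular to the cortex.
3. Check coregistration, then rebuild the gain matrix.
4. Rerun the inversion and anything indexed by vertex, including labels, morphs and group results containing this participant.

Variance explained should return to around 91%. If it doesn't, check the export's coordinate frame and units, then inspect the edited surface.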